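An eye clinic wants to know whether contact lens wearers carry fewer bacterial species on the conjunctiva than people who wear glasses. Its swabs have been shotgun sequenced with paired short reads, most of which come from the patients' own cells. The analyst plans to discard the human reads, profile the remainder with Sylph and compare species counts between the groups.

A species is counted when enough supporting reads survive filtering. Local alignment discards reads on short human matches, so scarce calls, whether true or false, can disappear. Each subtracts one from richness but almost nothing from abundance. Stable composition therefore cannot validate counts, nor can viral simulations.

It follows that richness needs testing directly. Run default Bowtie2 and unpaired `--very-sensitive-local` against T2T-CHM13, retain complete pairs, and profile identically. Compute loss = 1 − (sensitive count / default count), then compare groups under each filter. Even precleaned nasal reads can lose roughly two-thirds of their species, though that size is unestablished for eyes.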